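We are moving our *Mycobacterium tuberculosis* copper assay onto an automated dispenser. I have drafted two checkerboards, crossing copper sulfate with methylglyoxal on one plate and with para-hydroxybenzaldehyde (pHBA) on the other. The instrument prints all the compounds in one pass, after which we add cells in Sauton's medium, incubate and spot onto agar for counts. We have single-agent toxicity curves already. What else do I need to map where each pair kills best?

Split the dispensing into two passes, 24 hours apart, and make two versions of each checkerboard. Seed all plates before the first pass. One version receives aldehyde in the first pass and copper in the second. The other receives freshly diluted aldehyde and copper together in the second.

Varying concentrations cannot substitute for varying order, which can flip the outcome. Your single pass should suit methylglyoxal, which enhances killing alongside copper but protects if it comes first. It could miss pHBA, which enhances killing with a day's head start and seems to protect when coadministered. Those protective effects are poorly characterized, so let the paired plates establish them for your strain.

Put untreated wells and both single-agent series on every plate. After 10 days with copper at 37°C, spot from undiluted to about 10⁻⁶. Map I = log10(combination / aldehyde only) − log10(copper only / untreated) wherever aldehyde alone is harmless and copper-only colonies are countable. Negative regions show sensitization, positive regions show protection, and blank spots give bounds. Repeat independently, and label each map with its timing.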